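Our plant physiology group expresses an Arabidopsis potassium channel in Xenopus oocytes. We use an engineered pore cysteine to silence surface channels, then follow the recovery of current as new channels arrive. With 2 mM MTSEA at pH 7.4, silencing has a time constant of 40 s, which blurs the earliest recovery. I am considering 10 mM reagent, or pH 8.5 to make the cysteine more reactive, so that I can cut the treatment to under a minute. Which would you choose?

Measure the time constant at 2 and 0.1 mM, at both pH values, before shortening the treatment. Your reaction may already be close to its maximum speed. If bound reagent has to wait for the channel to expose the cysteine, neither more reagent nor more thiolate will help much.

Correct for rundown with reagent-free sweeps, and score inhibition after washout. Convert total MTSEA to its charged concentration by dividing by 1 + 10^(pH − 8.5), using measured pH. The remainder is neutral. Plot τ against 1/C for each form with an unconstrained intercept, and use the form that places all conditions in order on one rising line. If neither does, look into thiol ionization, hydrolysis and pH-sensitive gating.

The intercept estimates the shortest attainable time constant. If it were 30 s, silencing would need at least two minutes at any dose, since you need four to five time constants. If it is negligible, raising the concentration should help proportionally. Evidence for such floors is narrow and their mechanism unproven, so let your channel's fit set the treatment.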